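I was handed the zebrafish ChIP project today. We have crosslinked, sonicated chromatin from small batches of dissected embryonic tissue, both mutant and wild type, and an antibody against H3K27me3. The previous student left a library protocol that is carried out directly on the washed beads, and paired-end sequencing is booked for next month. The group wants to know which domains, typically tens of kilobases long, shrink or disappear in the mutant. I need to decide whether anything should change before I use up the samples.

The inherited protocol is on-bead Tn5 tagmentation, so I should think about when that causes trouble. It matters when someone locates a sequence-specific factor from strand-specific 5′ ends. That calculation needs forward ends to the left of the site and reverse ends to the right. Tagmentation can put both on either side and favor longer inserts, spreading signal over hundreds of bases. For that job I would ligate adapters to the sonicated ends.

My targets, though, are histone domains tens of kilobases long. I have no single binding coordinate to estimate and no strand peaks to pair. A few hundred bases of spread will not change whether a domain is present, and a simple protocol that tolerates low input is useful with so little tissue.

I will keep the protocol. I will process both genotypes identically, since Tn5 has sequence preferences, and build fragment coverage from both strands together. Then I will call broad domains against matched controls and compare them across replicates as usual.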